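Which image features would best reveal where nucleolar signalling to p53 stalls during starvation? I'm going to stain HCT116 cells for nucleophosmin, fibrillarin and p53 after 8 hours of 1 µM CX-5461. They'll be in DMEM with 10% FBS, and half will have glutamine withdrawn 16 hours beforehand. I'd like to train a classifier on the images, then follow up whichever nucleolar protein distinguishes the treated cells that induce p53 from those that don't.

Most people would start by segmenting nucleoli and scoring fibrillarin caps and nucleophosmin dispersal against p53 intensity. That assumes the drug delivers a comparable stimulus in both media. In glutamine-starved HCT116, however, 1 µM CX-5461 leaves even pre-rRNA undiminished, and p53 stays at baseline. Your classifier could end up separating an effective treatment from an ineffective one, sending you after a stalled step that isn't there.

Add coverslips at 10 µM, which recovers both the pre-rRNA decrease and p53 induction. Run vehicle and both doses in each medium, with AMG 232 as a positive control for p53 staining. From sister wells, measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, and express it and p53 relative to that medium's vehicle.

DNA damage is a possible source of p53 at the higher dose, so include uL5 or uL18 knockdown before attributing the signal to the nucleolus. Then label your images by medium, dose and pre-rRNA response, and compare nucleolar features between fed and starved cells at doses that lower pre-rRNA in each.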